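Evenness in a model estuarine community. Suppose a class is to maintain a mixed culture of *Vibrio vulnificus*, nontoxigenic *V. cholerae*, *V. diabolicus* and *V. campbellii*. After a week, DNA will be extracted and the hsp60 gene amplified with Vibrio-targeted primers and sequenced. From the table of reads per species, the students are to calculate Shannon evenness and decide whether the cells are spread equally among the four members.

Reads arise through extraction and PCR, and species emerge unequally. *V. vulnificus* and *V. cholerae*, at a tenth of the cells each, take slightly over a fifth of the reads each, so a lopsided community can look even. Their second hsp60 copy may contribute, but the cause is unsettled, and halving their reads is no calibration.

Put replicate even and uneven mixtures of counted cells through the same workflow, and compare read shares with cell shares. Unless these support a conversion, report evenness of reads only, marking both species as possibly overestimated.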